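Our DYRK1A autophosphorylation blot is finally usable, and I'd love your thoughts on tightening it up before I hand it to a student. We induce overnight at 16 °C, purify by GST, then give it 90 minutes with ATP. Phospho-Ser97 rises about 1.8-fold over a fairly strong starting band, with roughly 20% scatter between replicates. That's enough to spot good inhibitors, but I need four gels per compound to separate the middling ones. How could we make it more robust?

I'd lower the starting band first. DYRK1A phosphorylates Ser97 once, during folding, so your overnight induction probably uses up much of it. Lambda phosphatase won't widen the window, because mature kinase barely rephosphorylates the site.

- Make Y319E and induce with 1 mM IPTG for 24 hours at 6 °C from a cold-shock vector. Cold holds Ser97 back, while the glutamate seems to mimic the tyrosine phosphorylation needed first, so cold-grown wild type won't respond. Purify cold, leave it on the beads, and check that ATP at 37 °C raises the signal.
- If you stay with wild type, try a two to three hour induction or phosphatase coexpression, though a lower baseline may not mean a better response.
- Run a time course at 0, 5, 10, 20, 40, 90 and 120 minutes, then choose a point in the linear phase. A plateau hides middling inhibitors.
- Measure phospho and total kinase in the same lane by two-colour fluorescence, within a verified linear range.
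- Use a master mix with fixed ATP, say 100 µM, and 1% DMSO. Put no-ATP, vehicle and 10 µM harmine controls on every gel.

Give the student one large batch in single-use aliquots, checked after thawing, and a pass criterion, such as a fourfold window with under 15% scatter. The mutant only approximates folding kinase, so confirm hits on wild type, adding compound before cell-free translation.

If you only need to rank catalytic inhibitors, an ADP-Glo assay with DYRKtide gives full dose responses on one plate, leaving the blot for confirmation. Keep Ser97 as the main readout if autophosphorylation itself is the question, since peptide assays can miss folding-selective inhibitors.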